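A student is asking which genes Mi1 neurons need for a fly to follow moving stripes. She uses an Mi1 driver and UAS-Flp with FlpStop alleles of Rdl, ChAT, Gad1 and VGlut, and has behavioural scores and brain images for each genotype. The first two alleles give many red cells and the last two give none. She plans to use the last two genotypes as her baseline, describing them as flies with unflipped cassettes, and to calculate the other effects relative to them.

Question 1: Do the images justify calling the baseline flies unflipped?

They do not. Mi1 is cholinergic and expresses ChAT and the receptor Rdl, but it does not use GABA or glutamate as its transmitter. Reporters within Gad1 and VGlut are expected to stay dark there despite GAL4 and Flp, possibly because those loci are silenced. Double-positive cells divided by cells marked with an independent UAS-GFP gives only a lower bound on inversion.

Question 2: Should she conclude instead that these two stocks are defective?

She should first cross each to nSyb-GAL4 with UAS-Flp, while repeating her Mi1 cross with Rdl. Distinct patterns with the broad driver, together with red Mi1 cells from Rdl, show that all the components work. Her zeros are then valid for those pairings.

Question 3: What baseline should she use?

She should compare each allele with matched flies lacking Flp. Any claim about inversion in the dark genotypes requires orientation-specific PCR on sorted Mi1 cells, because silencing is unproven and a cell-specific failure to invert remains possible.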